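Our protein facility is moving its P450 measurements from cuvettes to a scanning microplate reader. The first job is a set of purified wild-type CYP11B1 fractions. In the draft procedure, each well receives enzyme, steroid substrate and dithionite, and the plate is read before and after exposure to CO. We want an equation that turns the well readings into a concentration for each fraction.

Start with what a well contains. Let C be its enzyme concentration in µM, l its optical path in cm, and f the fraction that becomes the ferrous CO complex.

1. Ferric enzyme cannot bind CO. It contributes equally to both reads and drops out of their difference, leaving ΔA450 − ΔA490 = 0.091 × l × f × C.

2. The usual calculation sets f to one. For CYP11B1, however, dithionite leaves some enzyme ferric even when substrate is saturating. The draft therefore reports fC, and replicate wells will share the bias. No typical value of f is established, so you cannot apply a standard correction.

3. One solution is to bring f to one. Prepare wells with **5 mM Cymal-5 in place of steroid**, since this detergent permits full reduction. Add fresh dithionite, scan, introduce CO, and rescan until the 448 nm band is maximal.

4. Verify conversion in absolute spectra, subtracting only matched enzyme-free wells. A surviving band near 392 nm reveals ferric enzyme, and a bump at 420 nm suggests inactive P420. When both are absent, C = (ΔA450 − ΔA490) / (0.091 × l).

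5. The other solution removes f from the equation. Give parallel wells 400 µM 11-deoxycorticosterone and no reductant. Check that the peak shifts fully to about 392 nm and that extra steroid has no effect. With ε393 = 96 mM⁻¹ cm⁻¹, C = A393 / (0.096 × l).

6. Determine l separately for each mixture, because detergent changes the meniscus. Multiply each C by its dilution factor to recover the concentration of the fraction.

7. Compare the two answers. If ferric enzyme persists or P420 grows, the CO answer is only a minimum, so report the ferric one. Its coefficient is generic and it may count inactive heme, which restricts it to pure fractions with a clean shift.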